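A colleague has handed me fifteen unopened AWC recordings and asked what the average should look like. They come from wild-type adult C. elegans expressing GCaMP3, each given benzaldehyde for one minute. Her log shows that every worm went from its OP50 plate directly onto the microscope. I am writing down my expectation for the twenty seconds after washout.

Ordinarily I would borrow a starved-worm trace and trim its peak, but that could be wrong by the entire peak. Food can turn AWC's removal response off, so my prediction is a roughly flat mean, with ΔF/F₀ around zero.

To get the usual rise, we would first hold worms on bare agar, piloting waits from zero to two hours and keeping the shortest that works reliably. Since labs disagree about this effect, I'll check it by imaging fed and starved adults in one session, each against buffer-only switches.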